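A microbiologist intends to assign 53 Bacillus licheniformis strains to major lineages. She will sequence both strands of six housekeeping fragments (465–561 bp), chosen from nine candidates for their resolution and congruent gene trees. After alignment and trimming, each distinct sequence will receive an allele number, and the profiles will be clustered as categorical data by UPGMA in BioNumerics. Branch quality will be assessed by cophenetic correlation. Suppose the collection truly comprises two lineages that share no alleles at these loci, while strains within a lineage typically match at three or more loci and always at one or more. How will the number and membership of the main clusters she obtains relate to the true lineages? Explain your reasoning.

The expected result is two clusters matching the two lineages. Allele numbering does treat one substitution like many, which could mislead if strains within a lineage differed at all six loci and so looked as distant as strains from different lineages. Here, however, every pair within a lineage has a similarity of at least one in six, and usually half or more, while every pair between lineages scores zero. UPGMA averages these values, so it must finish joining each lineage before linking the two at zero similarity. The coding can affect only branch lengths and the order within lineages. She will obtain two main clusters, with all 53 strains correctly assigned.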